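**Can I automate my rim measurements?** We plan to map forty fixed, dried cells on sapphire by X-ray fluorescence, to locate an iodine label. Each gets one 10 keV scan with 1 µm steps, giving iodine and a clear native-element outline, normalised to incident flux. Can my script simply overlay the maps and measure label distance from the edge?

**Best answer:** Beam fluctuations are the usual worry, but your normalisation covers those.

Overlays also assume that both images show the same shape, which can fail if taking one alters the specimen before the next. Dried cells can shrink during a 5 keV outline scan, possibly from dose, making surface label mapped afterwards look internal. Labs differ on this, so anyone using two energies should map the high-energy label first and check photographs taken before and after.

That error needs an earlier scan and a later one. Your iodine and outline come from the same spectrum at each pixel, so they are already in register. Fit the spectra, overlay the channels directly, and run your script on all forty cells.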